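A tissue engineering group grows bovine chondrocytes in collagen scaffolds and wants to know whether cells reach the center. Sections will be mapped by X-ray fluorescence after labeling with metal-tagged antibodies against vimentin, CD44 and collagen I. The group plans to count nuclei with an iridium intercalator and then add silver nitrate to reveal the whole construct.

**1. Why could this plan make an empty region appear populated?**

Silver nitrate added after the intercalator can produce flakes rich in both elements, even at 10 µM. A flake in a vacant pore could be scored as a nucleus, whether or not anyone uses the silver map.

**2. What should replace it?**

Keep the intercalator and use no silver. Reveal the construct by averaging the well-stained vimentin, CD44 and collagen maps. First transform each by (intensity − low)/(high − low), taking its 0.5th and 99.5th percentiles as low and high, and clip to between zero and one. Combine the result with iridium to segment cells.

**3. Would a weaker silver solution be safe?

That is unknown, because the problem has been noticed in practice without its concentration dependence being worked out. If silver is indispensable, give spare sections iridium only, silver only or both. Rinse with water before silver and begin around 10 µM. Require intact nuclear staining and no flakes, since a clear construct outline alone proves little.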